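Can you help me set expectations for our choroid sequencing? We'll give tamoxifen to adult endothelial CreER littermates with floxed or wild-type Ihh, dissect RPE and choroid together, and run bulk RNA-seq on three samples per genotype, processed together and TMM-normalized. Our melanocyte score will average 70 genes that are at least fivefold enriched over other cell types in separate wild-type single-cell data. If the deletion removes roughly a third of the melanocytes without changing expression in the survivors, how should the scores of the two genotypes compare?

Bulk RNA reflects each cell type's share of the tissue, so losing a third of the melanocytes should bring transcripts exclusive to them down to roughly two-thirds of control, or about −0.6 in log2 units. Genes that only just meet your fivefold cutoff will fall considerably less, because other cells supply much of their bulk signal.

Could any marker set fall like this? That would take a broad shift between genotypes, but these are tamoxifen-treated littermates processed together, and TMM centres the typical gene on no change. Your markers were also chosen independently, so selection cannot favour a drop. Cell types that are unaffected should stay flat or rise slightly in relative terms.

Averaging 70 genes reduces gene-level noise, although variation between animals and dissections will still limit significance with three samples per genotype. Expect a lower melanocyte score in the Ihh-deleted mice, at roughly 70–85% of wild type on a linear scale, with most markers moving down together and the most specific ones falling furthest.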